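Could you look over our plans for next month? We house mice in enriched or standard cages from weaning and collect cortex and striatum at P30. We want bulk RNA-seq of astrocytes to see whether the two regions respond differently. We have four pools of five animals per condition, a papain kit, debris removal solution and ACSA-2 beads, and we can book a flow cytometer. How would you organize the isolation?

Order anti-O4 beads as well, and use them ahead of the astrocyte selection. In month-old forebrain, ACSA-2 beads can bring along so many oligodendroglia that these make up a third of the eluate, while astrocytes account for only about 60%. If that share varies with region or housing, it will look like gene regulation.

After clearing debris and red cells, block Fc receptors and incubate with the O4 beads for 15 minutes in the refrigerator. Put the cells over a rinsed MS column on the magnet, collecting the unbound fraction together with three 500 µL washes. Spin this down, label it with ACSA-2 beads, and enrich over two successive fresh columns. Never combine the two labels, or the depletion column will hold your astrocytes too.

Plan on approximately 85% astrocytes and 6% O4-positive cells. Support for those numbers is slim, so rehearse on spare tissue with and without depletion, measuring yield, viability, ACSA-2 and O4. Then check each region in each housing group, and verify any myelin or microglial hits by in situ hybridization.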